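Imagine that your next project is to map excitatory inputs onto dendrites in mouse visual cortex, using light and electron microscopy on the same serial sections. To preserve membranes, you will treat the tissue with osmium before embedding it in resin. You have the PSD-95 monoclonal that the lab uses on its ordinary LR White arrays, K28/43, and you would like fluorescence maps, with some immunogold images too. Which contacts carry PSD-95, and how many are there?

Before you map anything, stain the osmium-treated tissue side by side with tissue you know works, which here means formaldehyde-fixed mouse cortex in LR White. Cut both into serial 70 nm sections. Give both your usual clone, an independent PSD-95 antibody and a synapsin antibody.

Why go to that trouble for a reagent you trust? Because in osmium-treated mouse cortex, K28/43 gives dense nonspecific labeling. You will have plenty of spots, and your software will happily assign them to dendrites. So ask whether they behave like synapses. Do they sit beside synapsin? Do they usually carry on into a second section? Leave nuclei and lipofuscin out of that judgment.

Now, there are three outcomes. When the two PSD-95 antibodies agree at synapses in both tissues, you keep your clone. When both fail, you look into preservation and processing. When only yours fails in the new material, you screen its siblings, meaning other clones from the same immunization, archived ones included.

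For this preparation we know where to go: K28/38, K28/74, K28/86 and K28/91 all label osmium-treated mouse cortex. Try them on your own blocks, by the same criteria. Be warned that immunogold is usually sparse even with these, so a contact without gold particles need not lack PSD-95.

Some of you will want to choose from a handsome Western blot or a conventional tissue stain. Those are poor guides to array tomography. Transfected cells fixed in formaldehyde and embedded in LR White predict better for standard sections, but you cannot count on them to tell you what happens after osmium.

So spend your first ribbons on the comparison, and build the map with a sibling that labels synapses in the very material you will image.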